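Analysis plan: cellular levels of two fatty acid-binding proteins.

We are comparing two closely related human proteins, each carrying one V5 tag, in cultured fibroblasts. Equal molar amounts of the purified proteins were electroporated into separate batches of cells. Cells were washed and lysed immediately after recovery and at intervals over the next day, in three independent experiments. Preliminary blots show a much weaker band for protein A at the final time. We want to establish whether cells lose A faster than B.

The first consideration is whether the delivery system could create the gap. When related proteins are made from transfected plasmids, a shared vector can restrict one coding sequence much more than the other. Both should then be compared in a backbone with another 5′ untranslated region before turnover is investigated. Here the cells received purified protein. Nothing tagged is transcribed or translated in them, so that problem cannot occur, and we will proceed directly to a standard decay analysis.

1. We will blot serial dilutions of early and late lysates to establish the linear range. Bands outside it will be rerun or reported as unquantifiable.

2. Both time courses from each experiment will share a membrane. Cells electroporated with buffer will provide the background signal.

3. We will load equal fractions of each culture, so that cell growth is not mistaken for protein loss, and use a total protein stain to check for uneven recovery or cell loss.

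4. Each background-corrected signal will be divided by the same protein's starting signal, giving F(t) = S(t)/S(0). This step matters most, because equal amounts in the cuvette do not guarantee equal entry into cells.

5. For each protein in each experiment, we will fit ln F(t) against time. If the plot is straight, the loss rate k is the negative of the slope, and the half-life is ln(2)/k. Otherwise we will report the fraction remaining at each time.

6. We will calculate k(A) − k(B) within each experiment and report the mean and its confidence interval, treating independent experiments as the replicates.

A reliably higher rate for A will support faster loss of the delivered protein in these fibroblasts. Similar rates with unequal starting signals will point to a difference in delivery or very early loss.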